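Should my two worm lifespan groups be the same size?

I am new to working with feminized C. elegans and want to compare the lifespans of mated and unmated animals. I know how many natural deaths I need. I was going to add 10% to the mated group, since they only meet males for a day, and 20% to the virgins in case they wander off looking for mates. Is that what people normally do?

Both groups can lose half or more of their animals before old age kills them, each for its own reason. In never-mated fog-2 females, the big loss is the gut pushing out through the vulva. Wandering off the agar may hardly register. Mated females rarely rupture, but one day's sperm can keep them making embryos as egg laying fails, and about half end up with larvae hatching internally.

So replace both of your margins with this rule: starting number = required deaths / 0.40. Retention of 0.40–0.45 is a reasonable first guess, and 0.33 is cautious. For the mated group, also divide by the fraction of pairings you expect to succeed.

Not every lab sees this pattern, and diet, temperature or the feminizing mutation could alter it. Check with a lifelong pilot, using a fixed definition of rupture and dating every loss.

When you publish, list exclusions by cause for each group. The remaining worms are differently selected subsets, so say so, and show whether your conclusion survives counting rupture and hatching as deaths.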